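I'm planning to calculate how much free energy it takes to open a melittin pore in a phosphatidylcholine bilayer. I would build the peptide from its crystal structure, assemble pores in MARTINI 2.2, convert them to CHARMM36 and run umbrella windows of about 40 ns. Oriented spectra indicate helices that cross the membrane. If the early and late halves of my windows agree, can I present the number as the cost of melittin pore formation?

Not on that test alone. Short atomistic windows retain the starting structures set by your coarse-grained secondary structure assignment. In cholesterol-free POPC, expect the crystal's kinked assignment to give roughly 25 kJ/mol more than a continuous helix, with both looking converged. Given your spectra, default to the helix, without assuming its lower value is right. Results differ between labs, so compute both profiles yourself, with three independent, identically prepared replicas each. Use the helix if they agree within replica error. Otherwise, report both as dependent on preparation.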